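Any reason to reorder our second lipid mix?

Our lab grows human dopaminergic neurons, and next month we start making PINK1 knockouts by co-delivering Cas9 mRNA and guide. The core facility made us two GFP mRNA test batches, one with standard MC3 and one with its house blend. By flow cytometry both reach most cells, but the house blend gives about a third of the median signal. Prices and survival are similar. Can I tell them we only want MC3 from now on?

Ask for one more small batch of each, this time containing your Cas9 mRNA and modified PINK1 guide. Particles that excel with a short GFP transcript may do worse at getting a long transcript and a guide working together. That effect can outweigh a threefold brightness gap, although there is little evidence on how commonly it does.

Give both at equal total RNA, include a lower dose, and run at least three wells apiece. Measure indels around day 14. Keep whichever reproducibly edits better with healthy cells, because either could win.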